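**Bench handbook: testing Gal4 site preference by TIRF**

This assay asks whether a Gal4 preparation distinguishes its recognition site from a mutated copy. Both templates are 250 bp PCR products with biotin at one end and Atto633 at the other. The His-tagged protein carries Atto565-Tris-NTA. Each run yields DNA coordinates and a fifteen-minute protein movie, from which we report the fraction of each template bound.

**Cut off the Atto633 before adding Gal4.** It may attract the protein's label, producing false events exactly at DNA positions, where background subtraction misses them. Bleaching leaves dye remnants attached.

1. Place an NdeI site about six bases from the labeled primer's 5′ end. Confirm that it is unique, so the Gal4 site stays tethered.
2. Load and map the templates sequentially in one field with fiducial beads. Use little light, so that later spot loss means cleavage.
3. Digest with the lasers off and the stage still, to preserve the map. Use conditions that brought spot loss to a plateau in a pilot with a no-enzyme control.
4. Wash, reimage, and correct drift. Reject surviving spots, because they retain dye.
5. Start recording before injecting Gal4, to catch early arrivals, and score the saved coordinates.
6. Stain a spare digested chamber to verify that DNA remains.
7. Compare cut and uncut mutant DNA with labeled Gal4 and with free label, because evidence for sticking is only qualitative. If they match, omit digestion in future.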